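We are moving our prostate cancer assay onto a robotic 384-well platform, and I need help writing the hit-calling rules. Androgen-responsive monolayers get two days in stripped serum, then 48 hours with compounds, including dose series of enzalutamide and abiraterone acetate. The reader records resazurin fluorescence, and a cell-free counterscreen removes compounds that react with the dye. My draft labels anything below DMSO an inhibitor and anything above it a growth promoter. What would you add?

Add a matched plate for nuclear counts or DNA, and call growth from that. In deprived monolayers, both anti-androgens can raise fluorescence with dose while cell number hardly changes, so your rule could label them growth promoters. Your counterscreen will miss this because the extra dye reduction requires cells.

Have the script scale blank-corrected readouts to stripped-serum DMSO, then divide relative fluorescence by relative DNA or count. Flag ratios repeatedly above one as increased reducing activity. The evidence is narrow, so pilot both drugs on your platform before setting thresholds.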